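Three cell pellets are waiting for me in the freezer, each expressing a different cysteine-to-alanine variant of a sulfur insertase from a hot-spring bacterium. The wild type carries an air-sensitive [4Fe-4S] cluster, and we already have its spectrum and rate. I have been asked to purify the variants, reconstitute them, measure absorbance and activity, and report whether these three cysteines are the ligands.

A quick report could wrongly dismiss all three cysteines. Reconstitution can refill a site lacking one ligand, restoring nearly full absorbance and around two-thirds of the activity. I'll therefore also scan freshly purified proteins, with air exposure matched, and divide each variant's A410/A280 by the wild type's before and after reconstitution. Any defect should be clearest beforehand. I'll add the doubles and the triple, check their folding, and look for progressive loss, with the triple as my candidate negative control. Evidence for this tolerance is limited, so I won't assume either outcome.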